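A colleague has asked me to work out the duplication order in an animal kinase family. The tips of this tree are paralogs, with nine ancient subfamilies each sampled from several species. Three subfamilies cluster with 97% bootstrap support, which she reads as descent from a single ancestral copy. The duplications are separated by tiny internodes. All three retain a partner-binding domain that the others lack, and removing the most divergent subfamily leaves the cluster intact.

I should rank the paralogs by divergence, independently of this tree, and see whether that alone predicts her cluster. Fast copies can attract each other, leaving conservative copies together through ancestral residues. Dropping one extreme leaves the moderate ones in play.

After a chi-square composition check, I'll count unique substitutions at nearly invariant columns. I'll also make 100 random sequences of matching length and average composition, adding each separately to a parsimony search with 20 random addition orders. Tips or groups attracting at least 5% come out, and I repeat for about four rounds, relying on ranks as the set shrinks. Then I'll redo both measures with each remaining subfamily's slowest member, since orthologs hide each other's changes.

If her three stay slowest, I'll call the cluster indistinguishable from artifact. The retained domain already raises that concern, because shared constraint could preserve the same residues. Neither finding would disprove the grouping, and these diagnostics have had little validation, so I'll compare intron positions and indels before proposing a duplication order.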